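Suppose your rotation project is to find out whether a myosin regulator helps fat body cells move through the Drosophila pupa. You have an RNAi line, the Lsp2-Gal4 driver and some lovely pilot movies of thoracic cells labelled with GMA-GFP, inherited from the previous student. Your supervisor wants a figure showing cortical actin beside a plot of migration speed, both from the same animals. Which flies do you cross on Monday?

Cross in LifeAct-GFP. In these cells, with this driver, it has no significant effect on speed, whereas the two usual alternatives do. Utrophin-GFP slows cells and gives itself away with thick bundles and an unusually stable meshwork. GMA-GFP also changes speed, apparently downwards, but without those abnormalities. Nobody knows why. So your lovely movies cannot vouch for it, and neither can its history in the lab.

Why fuss? Because your knockdown might change speed by only 15%, and even a modest reporter bias matters on that scale.

Now, nonsignificant does not mean inert, so check. Drive nuclear mCherry with and without LifeAct-GFP, in about 20 pupae each. At about 16 hours after puparium formation, film for three hours by widefield, matching body region and frame interval. Keep corrected nuclear tracks of at least 90 minutes, divide path length by duration, and average per pupa. Your bias is reporter speed over control speed, minus one, with a confidence interval based on pupae. Once that is acceptably small, and confocal movies show normal actin waves, start your knockdown.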